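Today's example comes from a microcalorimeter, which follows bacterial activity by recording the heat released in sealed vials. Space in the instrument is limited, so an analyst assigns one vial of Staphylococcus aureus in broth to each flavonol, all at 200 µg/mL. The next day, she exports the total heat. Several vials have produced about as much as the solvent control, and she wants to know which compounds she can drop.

She cannot drop any yet. With some flavonols, bacteria that are held in check at the minimum inhibitory concentration grow again at only two to four times that level. Growing cells release heat, so a calorimeter will miss the lower, effective dose just as a turbidity reading would. Her vials do not establish "MIC > 200."

She should spend her instrument positions on a doubling series for each compound, from about 8 to 512 µg/mL, even if that takes several runs. Close spacing catches narrow windows, while the upper vials catch flavonols that need more compound or kill outright. Each run needs constant solvent, a solvent control and cell-free blanks.

Then she should inspect every vial's heat-flow trace, because a delayed culture can catch up in total heat by morning. Suppression at any concentration warrants follow-up, whatever happens above it. Averaging across doses would bury that signal.

Reversal is documented for few compounds, and findings differ between laboratories. When you see it, repeat the series and confirm it by broth dilution with your own strain.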